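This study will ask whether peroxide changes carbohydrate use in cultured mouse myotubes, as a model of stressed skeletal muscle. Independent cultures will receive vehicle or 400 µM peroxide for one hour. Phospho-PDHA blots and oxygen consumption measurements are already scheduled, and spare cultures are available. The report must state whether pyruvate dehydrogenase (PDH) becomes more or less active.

The primary outcome will be directly measured PDH activity. We predict a decrease even if inhibitory phosphorylation declines, because reversible oxidation of three cysteines in the DLAT subunit can dominate. Glutamine can meanwhile support higher respiration, so both scheduled measurements could wrongly imply activation.

1. We will isolate mitochondria with phosphatase inhibitors and report activity per milligram of protein relative to vehicle. All buffers, including kit components, will be checked for reductants, which could erase the effect. Density and timing will be fixed because cells can remove most of the peroxide within half an hour.

2. We will lyse parallel cultures in N-ethylmaleimide, reduce with DTT, and label with PEG-maleimide, removing excess reagent between stages. DLAT blots will include a control lacking DTT. Each DTT-dependent shifted band, of which we expect up to three, will be divided by the unshifted band in its lane. A species near 210 kDa on nonreducing gels will support intermolecular disulfide formation.

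3. We will test whether the deficit persists with dichloroacetate, which would argue against phosphorylation. Trolox rescue will count as supporting evidence only, since Trolox can also lower phosphorylation. The strongest test will replace DLAT with a mutant carrying serines at the positions matching human Cys488, Cys586 and Cys618, once alignment confirms their conservation. Single substitutions protect only partly. Each line will have its own untreated reference because the triple mutant can start with higher activity.

4. We will estimate flux as labeled citrate divided by labeled pyruvate after five to ten minutes of carbon-13 glucose. Respiration will be recorded with and without a glutaminase inhibitor.

The mechanism rests mainly on human cell lines, tissue evidence is correlative, and findings across laboratories are inconsistent. We will therefore claim inhibition in myotubes only if the first step shows it. Conditions with blots alone will be reported as having unmeasured, possibly decreased, activity.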